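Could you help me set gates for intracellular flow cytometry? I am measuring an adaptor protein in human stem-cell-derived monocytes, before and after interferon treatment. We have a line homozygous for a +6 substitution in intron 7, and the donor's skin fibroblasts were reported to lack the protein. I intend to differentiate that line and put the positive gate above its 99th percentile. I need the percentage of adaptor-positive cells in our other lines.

Set the gate on monocytes carrying a validated deletion, and treat the +6 line as an unknown. That substitution can weaken the splice donor without abolishing it, and the coding exons are untouched. Monocytes may therefore make protein that was undetectable in fibroblasts. Expect some real staining, with or without interferon. A gate placed above it would misclassify dim positive cells in every sample.

1. Differentiate wild-type, +6 and deletion cells together.

2. Stain resting and treated samples with an antibody to total adaptor, and acquire them at identical settings.

3. Place each gate using the deletion under the matching treatment.

4. Estimate the remaining fraction from median fluorescence as (+6 line − deletion) / (wild type − deletion).

Staining reproducibly above the deletion points to residual protein. Cytometry cannot tell you whether it is full-length or active, because a product missing an in-frame exon can stain too if it keeps the epitope. If the +6 and deletion histograms coincide under both conditions, you can use the +6 line for future gates with this antibody.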